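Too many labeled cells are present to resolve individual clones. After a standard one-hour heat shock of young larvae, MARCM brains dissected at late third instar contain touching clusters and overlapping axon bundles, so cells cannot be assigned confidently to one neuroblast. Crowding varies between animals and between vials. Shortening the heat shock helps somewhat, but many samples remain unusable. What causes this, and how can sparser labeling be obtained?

The likeliest cause is too much FLP activity, since a one-hour shock can induce clones in many of the roughly 100 central brain neuroblasts per lobe. Uneven heating and mixed larval ages add variability, and leaky hs-FLP can add clones however short the shock is. These neuroblasts can also silence tub-GAL80 without recombination, labeling lineages that remain heterozygous.

1. Dissect unshocked siblings first. If they are nearly blank, adjust the shock. If they have scattered clones, check larvae lacking FLP. If those are blank, keep the cross at 18°C or use a less leaky hs-FLP insertion. Otherwise, try another tub-GAL80 insertion and use only one GAL4 copy. If the whole GAL4 pattern appears, check the tub-GAL80 stock.

2. Standardize the larvae. Collect hatchlings over two to four hours, place about 50 per vial on equal amounts of food, and shock at a fixed age.

3. Titrate the shock. Compare 5, 10, 20 and 30 minutes in a 37°C circulating water bath, with the plug pushed below the waterline so larvae cannot escape the heat. Cool the vials in room-temperature water afterward. If all are crowded, try 35 to 36°C.

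4. Restrict the driver if crowding persists. A lineage-specific GAL4 hides irrelevant clones, including those in the optic lobe.

Aim for one to three clones per lobe and accept some blank brains. Confirm each with Deadpan staining: a single type I clone should contain one large positive neuroblast, usually with one axon bundle. If clones must be mutant, stain for the gene product too, since silenced lineages can be a large share at this density.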